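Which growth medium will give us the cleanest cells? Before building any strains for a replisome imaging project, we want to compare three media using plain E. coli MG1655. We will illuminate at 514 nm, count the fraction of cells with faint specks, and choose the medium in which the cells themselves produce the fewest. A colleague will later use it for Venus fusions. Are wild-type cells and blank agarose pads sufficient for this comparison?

Yes, they are sufficient. Your question is what cells produce when they carry no fluorescent protein, and wild-type cells answer it directly.

They become an inadequate baseline when someone counts foci from a fusion as evidence of fork binding. Venus on its own, made from the recG or rep promoter, leaves nearly a third of growing E. coli with spots that appear fixed. Not every lab gets the same result, so your colleague should check this with a same-promoter, Venus-only strain and include non-replicating cells when that work begins.

Your MG1655 makes no Venus, so none of its specks can arise that way. Adding a Venus strain would only mix another signal into the autofluorescence you want to measure.

Grow independent cultures in each medium to a similar density, and hold laser power, exposure and the spot threshold constant. Use the blank pads to recognize fluorescent debris, and score the images under coded names. Then pick the medium that supports good growth and consistently gives the smallest fraction of cells with specks.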